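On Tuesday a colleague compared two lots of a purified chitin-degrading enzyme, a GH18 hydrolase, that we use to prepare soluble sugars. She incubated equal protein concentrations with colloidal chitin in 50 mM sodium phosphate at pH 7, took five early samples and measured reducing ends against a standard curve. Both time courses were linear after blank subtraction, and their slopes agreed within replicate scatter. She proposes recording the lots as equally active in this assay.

These signals arise when hydrolysis of chitin creates new reducing ends. Phosphate would deserve attention if the enzyme were a lytic polysaccharide monooxygenase. In some of those copper enzymes it slows reduction about tenfold and hastens inactivation during peroxide-driven turnover, so matching initial rates can conceal different yields across buffers.

Her enzyme is a GH18 hydrolase, which has no catalytic copper and needs neither reductant nor peroxide. That problem cannot arise here. She should divide each slope by the protein concentration, report the conditions and record the lots as equivalent.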